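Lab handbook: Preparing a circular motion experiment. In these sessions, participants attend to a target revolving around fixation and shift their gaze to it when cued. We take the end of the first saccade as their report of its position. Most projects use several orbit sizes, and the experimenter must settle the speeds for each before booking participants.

1. Decide the lowest acceptable gain g, which is saccade amplitude divided by orbit radius. Gain must govern the choice because saccades fall well short far below the attentional tracking limit of about 2 rev/s. At that limit, a large orbit can cost nearly half the amplitude.

2. Calculate the ceiling as −100 ln[(g − 0.39)/0.56] degrees per second, about 20 for a gain of 0.85. We use linear speed because undershoot seems to follow it more closely than revolution rate.

3. Divide by 2πR for each radius R, since wider orbits cover more distance per turn. This allows about 0.8 rev/s at 4° and 0.4 at 8°. If rates must match, use the widest orbit's value.

4. Pilot stationary targets and speeds on either side of each ceiling, blanking the target at saccade onset to limit adaptation. Retain short saccades, because rejecting them conceals the loss.

5. Refit gain with observer random effects, test for an additional effect of radius, and revise the ceilings. The constants and scaling have thin support, confined to radii of 4–12°.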